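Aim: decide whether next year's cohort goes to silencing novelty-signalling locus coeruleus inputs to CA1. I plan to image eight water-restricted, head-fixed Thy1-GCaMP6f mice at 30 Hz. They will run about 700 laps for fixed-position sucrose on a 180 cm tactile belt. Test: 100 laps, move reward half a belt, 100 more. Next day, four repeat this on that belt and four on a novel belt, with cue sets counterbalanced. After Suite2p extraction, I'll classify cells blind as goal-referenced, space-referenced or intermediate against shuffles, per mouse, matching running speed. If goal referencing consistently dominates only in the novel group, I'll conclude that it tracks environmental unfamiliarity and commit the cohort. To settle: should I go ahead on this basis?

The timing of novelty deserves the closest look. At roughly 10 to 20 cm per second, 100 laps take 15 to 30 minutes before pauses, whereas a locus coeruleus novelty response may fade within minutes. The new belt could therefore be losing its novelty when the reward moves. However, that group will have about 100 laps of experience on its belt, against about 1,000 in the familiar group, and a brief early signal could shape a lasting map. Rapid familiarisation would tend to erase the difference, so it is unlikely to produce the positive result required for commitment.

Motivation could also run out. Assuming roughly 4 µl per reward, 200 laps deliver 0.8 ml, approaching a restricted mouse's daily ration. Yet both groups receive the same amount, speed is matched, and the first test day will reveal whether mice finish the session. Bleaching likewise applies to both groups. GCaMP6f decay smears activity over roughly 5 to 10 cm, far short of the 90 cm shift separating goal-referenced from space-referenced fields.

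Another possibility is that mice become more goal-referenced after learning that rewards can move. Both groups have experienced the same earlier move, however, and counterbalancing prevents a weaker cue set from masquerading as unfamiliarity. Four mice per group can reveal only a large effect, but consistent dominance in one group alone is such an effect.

What else separates the groups, besides laps spent on the test belt? Only one has performed the task in two environments. A second map might be built around what carries over, the run from reward to reward, and stay that way however familiar the belt becomes. That would give exactly the predicted result without goal referencing tracking unfamiliarity, and a single test on first exposure cannot tell the two apart. Second-environment effects vary between labs, so the answer has to come from these mice.

Do not commit the cohort on this comparison alone. Train the novel group for about 700 laps on its second belt with reward fixed, then move the reward again, keeping the first-belt group on the same schedule to cover time and repeated moves. Commit if the bias falls back towards baseline. If it persists, environment history is the better explanation and the case for silencing novelty inputs is much weaker.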